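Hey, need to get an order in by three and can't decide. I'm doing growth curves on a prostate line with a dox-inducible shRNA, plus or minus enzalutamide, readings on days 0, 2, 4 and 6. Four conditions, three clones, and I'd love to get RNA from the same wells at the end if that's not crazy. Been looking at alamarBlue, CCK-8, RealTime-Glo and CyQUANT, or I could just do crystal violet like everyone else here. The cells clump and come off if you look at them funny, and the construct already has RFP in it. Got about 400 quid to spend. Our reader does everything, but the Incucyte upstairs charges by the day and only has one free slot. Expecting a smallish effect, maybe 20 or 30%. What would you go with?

I'd order CyQUANT Direct, which measures DNA, needs no washing and reads green, clear of your RFP. Enzalutamide can raise alamarBlue signal per cell, at least in stripped serum, which could hide a 20 or 30% effect. CCK-8 also relies on dye reduction, so it may share the problem. RFP can add background to alamarBlue, crystal violet will lose your cells, and RealTime-Glo is pricey and designed for about 72 hours.

1. Coat black, clear-bottom plates with poly-D-lysine, strain the cells and seed 2,000 to 3,000 per well in 100 µL, so controls stay subconfluent.
2. Use one plate per time point. Five wells per group fills the inner 60, with medium and blanks around the edge. Run three independent repeats.
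3. Replace half the medium every 48 hours with fresh dox and drug, keeping DMSO matched.
4. Add 100 µL of 2X reagent, incubate for an hour at 37°C and bottom-read at about 480/535 nm, popping any bubbles first.
5. Include parental or non-targeting cells with and without dox, since dox itself can affect metabolism and growth.

RNA from the same wells is possible, but yields are small, so I'd run parallel 12-well plates. Count spare wells of those on day 6 too, as a cross-check.

Check the price for about 1,000 tests. If it's over budget, get CCK-8 (10 µL per well, two hours, 450 nm), but trust it only if it matches counts in all four conditions, since cell-free blanks won't reveal extra reduction per cell. Save the Incucyte slot for confirming your best clone.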